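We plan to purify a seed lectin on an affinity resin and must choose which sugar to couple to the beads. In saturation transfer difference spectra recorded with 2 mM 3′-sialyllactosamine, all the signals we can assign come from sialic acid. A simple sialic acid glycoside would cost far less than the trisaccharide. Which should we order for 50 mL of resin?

The order depends on whether sialic acid binds alone, so consider what produces the signals.

Saturation passes from protein protons to nonexchangeable ligand protons within about 5 Å. Hydroxyl contacts are not directly visible in D2O, and many galactose protons overlap. Galactose can therefore supply roughly a third of the interface while its resolved protons, even at the linkage, remain silent.

Removing contacts worth ΔΔG multiplies Kd by exp(ΔΔG/RT), about tenfold for 1.4 kcal/mol. With excess ligand, occupancy is [L]/([L] + Kd). If Kd rose from 5 to 50 mM, occupancy at 2 mM would fall from 29% to 4%. Deleting a silent sugar could thus leave a resin that captures little lectin.

It follows that you must test the neighbour by removing it and by repositioning it. Record matched spectra of the parent, 2-O-methyl-α-Neu5Ac and 6′-sialyllactosamine. If the methyl glycoside shows no detectable binding, order the parent. If all three bind, sialic acid suffices, but try a small batch of the cheaper resin first, since affinities may differ.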